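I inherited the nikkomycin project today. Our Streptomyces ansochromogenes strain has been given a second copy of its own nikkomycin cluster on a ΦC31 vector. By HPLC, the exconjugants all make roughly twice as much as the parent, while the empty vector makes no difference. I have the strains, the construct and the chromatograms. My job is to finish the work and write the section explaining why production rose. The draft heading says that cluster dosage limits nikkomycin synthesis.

Twice the titer from twice the copies is tempting, but the added cluster also has a new chromosomal neighborhood. One relocated copy can sometimes yield as much as two copies, or it can give no gain. Agreement among exconjugants cannot settle this, since they share both changes, and the empty vector tests only the backbone and site disruption. Above all, I need a strain whose only cluster sits at the integration site.

1. I will delete the native cluster and confirm that production stops. Where feasible, I will remove everything the construct carries, so that leftover regulatory or resistance genes do not end up duplicated.
2. I will sequence the construct to confirm that it matches our parent, then integrate it into both the deletion strain and the parent.
3. I will verify copy number and location by pulsed-field electrophoresis, Southern blotting and junction sequencing, since ΦC31 vectors can enter secondary sites.
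4. I will ferment several independent clones of each type beside the parent and empty-vector control, and compare whole distributions.
5. I will call the empty-vector titer E, the relocated single-copy titer R and the two-copy titer D. Then R − E is the effect of moving the cluster, and D − R is the effect of also having the native copy. If R matches E and D exceeds both, dosage is supported. If R matches D, relocation suffices, though precursor supply might cap both. An intermediate R suggests that both contribute.
6. I will follow biosynthetic, regulatory and resistance transcripts over time, remembering that higher expression fits either explanation.

Evidence for position effects in native producers is thin and labs disagree, so I must test our strain before believing either account. For now, the draft will say that integration raised titer, that the vector alone does not explain it, and that copy number, context or both could be responsible.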